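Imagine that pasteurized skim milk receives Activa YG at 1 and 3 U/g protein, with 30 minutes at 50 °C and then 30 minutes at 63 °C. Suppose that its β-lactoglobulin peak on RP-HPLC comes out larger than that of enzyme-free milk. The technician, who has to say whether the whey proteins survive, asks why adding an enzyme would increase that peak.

Start from mass balance: transglutaminase creates no whey protein, so added area cannot mean added β-lactoglobulin. In this milk, whey monomer bands actually weaken with dose, even when peaks swell. Next, the detector counts whatever absorbs as the peak elutes. Cross-linked proteins emerging there are the likely contributor, but that is unproven, and the preparation's other ingredients could be responsible. Either way, area cannot establish survival. Compare the treated milks with an identically heated enzyme-free sample by non-reducing SDS-PAGE, and report what the whey bands show.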